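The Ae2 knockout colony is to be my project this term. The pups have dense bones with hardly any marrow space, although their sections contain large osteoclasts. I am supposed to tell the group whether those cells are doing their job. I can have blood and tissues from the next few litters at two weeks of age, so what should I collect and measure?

Normally I'd run serum CTX and take a normal or raised value as evidence of working osteoclasts, but that can conceal a severe failure. It is established that global Snx10 loss can give about 2.5 times the usual CTX alongside almost no mineral resorption in culture. People working with Ae2 mutants have met this discrepancy too.

Perhaps many feeble cells on an enlarged bone surface add up to a large signal, though that idea is untested. I won't lean on dividing by TRAcP 5b either, as a faulty cell might also secrete less TRAP.

What I need is pit volume per osteoclast. I'll collect serum and spleens from around six knockouts and six wild-type siblings, since marrow will be scarce. Then I'll measure CTX and differentiate matched numbers of spleen precursors on bone slices. Nearly blank control slices will mean starting again.

If the knockout pits look normal, I'll read CTX only beside histology. If osteoclasts grow but hardly excavate, I'll tell the group they are defective, even with high CTX.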